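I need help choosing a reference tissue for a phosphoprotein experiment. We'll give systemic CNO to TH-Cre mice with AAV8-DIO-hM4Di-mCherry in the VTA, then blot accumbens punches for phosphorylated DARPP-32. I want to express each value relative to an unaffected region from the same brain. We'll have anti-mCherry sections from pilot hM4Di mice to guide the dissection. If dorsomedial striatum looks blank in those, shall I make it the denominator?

A blank field isn't enough to qualify it. With this preparation, unfused mCherry can reveal striatal axons well beyond those seen with the receptor fusion. CNO acting in the midbrain could reduce their output, and a denominator that shifts with treatment could hide or distort your accumbens effect.

Add several mCherry-only mice to the pilot, keeping capsid, promoter, titer, surgery and expression period comparable. Stain both sets together at matching levels, acquire the images identically, and relate dorsomedial fiber signal to labeled cell counts in VTA and substantia nigra. If the labeled populations differ, settle the anatomy by co-expressing a distinguishable cell-filling reporter with hM4Di. If they match and mCherry enters your proposed punch, regard that tissue as potentially affected and drop it as a reference.

If both maps leave it empty, it becomes a candidate, which you can call unaffected once dopamine release there proves similar with and without CNO in intact mice. For now, normalize phosphorylated DARPP-32 to total DARPP-32 within each punch, and compare CNO with vehicle separately for each region.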